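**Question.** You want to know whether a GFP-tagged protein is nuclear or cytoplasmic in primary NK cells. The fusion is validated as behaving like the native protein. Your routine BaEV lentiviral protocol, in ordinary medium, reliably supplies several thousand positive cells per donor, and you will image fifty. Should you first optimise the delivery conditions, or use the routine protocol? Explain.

**Model answer.** Mislocalisation caused by the tag is the obvious objection, but the fusion has been validated. The protocol does ask particles to bind cells in a fluid designed for culture, which can leave much of their potential unused. With BaEV vectors and NK cells, thickening the medium to about 3 centipoise gives several times more positive cells, perhaps by extending receptor contact, and it might well do so here.

That matters when the number or proportion of modified cells limits the experiment. This question concerns where a protein lies within a positive cell, and thousands of those are available when fifty are required. Producing more would only increase the number left unexamined. Use the routine protocol, add a nuclear stain, and image fifty positive cells from each donor.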